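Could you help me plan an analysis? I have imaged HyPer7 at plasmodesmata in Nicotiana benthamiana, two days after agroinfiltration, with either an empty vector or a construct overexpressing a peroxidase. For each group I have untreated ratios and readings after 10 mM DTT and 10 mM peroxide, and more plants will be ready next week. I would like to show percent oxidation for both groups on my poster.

These readings arise from the living leaf's response as well as the reagent's chemistry. With extra peroxidase, DTT can oxidise HyPer7, so separate DTT floors could distort your comparison. Evidence is sparse, so test it next week.

1. Compare DTT with mock at three minutes in both groups, and reject it wherever the ratio doesn't fall.
2. Substitute plasmodesmata-targeted ascorbate peroxidase alone, once it demonstrably lowers the ratio against a control without it.
3. Otherwise, give both groups the empty-vector endpoints, labelled wild-type-referenced. Peroxidase may suppress the maximum, so if maxima differ, plot ratios relative to empty-vector mock.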